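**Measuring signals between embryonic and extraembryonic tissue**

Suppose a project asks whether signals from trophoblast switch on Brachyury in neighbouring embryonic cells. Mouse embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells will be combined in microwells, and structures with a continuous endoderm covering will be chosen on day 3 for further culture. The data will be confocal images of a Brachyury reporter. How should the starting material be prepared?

Seed four to five XEN, five to six ES and about fourteen TS cells per microwell, and select structures for direct ES–TS contact as well as covering. Surplus XEN can enclose ES and leave TS outside, so a dark reporter could reflect failed assembly. The dose at which this becomes common is uncertain, and results differ between labs. Before measuring signals, compare five with ten XEN cells in your lines, holding ES and TS constant and scoring contact and coat. Use five unless ten repeatedly gives more correctly assembled structures without excluding more TS.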